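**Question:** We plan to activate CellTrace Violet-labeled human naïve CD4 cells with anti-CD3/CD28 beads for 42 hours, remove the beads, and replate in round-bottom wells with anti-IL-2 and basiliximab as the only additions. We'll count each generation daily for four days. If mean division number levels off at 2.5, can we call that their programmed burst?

**Best answer:** Your blockade removes a signal that also sustains the cells, and the number you want comes late. When a population dwindles during measurement, its final average rests on a few possibly unrepresentative survivors.

IL-2-deprived naïve cells die just when you need their plateau. A value of 2.5 could reflect which cells remained, and you might report it as where they all stop.

Keep anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL), but add 31.6 U/mL IL-2. Although this exceeds the antibodies' neutralizing capacity, it improves survival without extending division, for reasons still unproven. The doses come from one laboratory, so run antibodies-only wells alongside. Supplemented wells should retain more cells while matching their mean division number wherever both have enough to count. If so, take your plateau from the supplemented wells. If division rises, lower the IL-2.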